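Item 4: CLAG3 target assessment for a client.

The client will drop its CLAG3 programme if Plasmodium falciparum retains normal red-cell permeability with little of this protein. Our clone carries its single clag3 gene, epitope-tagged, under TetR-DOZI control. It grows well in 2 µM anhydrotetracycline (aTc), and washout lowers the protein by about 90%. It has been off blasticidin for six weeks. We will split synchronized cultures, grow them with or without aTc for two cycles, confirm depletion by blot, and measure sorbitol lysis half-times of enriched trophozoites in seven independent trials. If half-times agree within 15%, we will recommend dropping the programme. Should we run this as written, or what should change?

The client's rule turns on the word normal, so we should ask what agreement between our two arms would establish. Depletion itself looks manageable. CLAG3 is made in schizonts and carried into the next red cell, so two cycles should clear the inherited protein, provided we blot the generation we assay. There is no second clag3 gene to switch on. The remaining 10% could support plenty of transport, but the client asked about little protein, so that would be a legitimate result.

Sorbitol lysis is a suitable readout, and seven trials with synchronized, enriched trophozoites should resolve a 15% difference. Good growth in aTc argues against serious toxicity, although rich medium can sustain parasites whose permeability is well below normal.

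That matters because our reference is itself an engineered parasite. The tag and aptamer array could reduce CLAG3 expression or function even with aTc present. Blasticidin also enters through this channel and can select for clag silencing and low permeability. Six weeks off drug makes that less likely, but does nothing to repair a defect in the construct. Our 90% figure is relative to an induced level that we have not compared with the natural one.

If the induced clone has already lost most of its CLAG3-dependent transport, both arms could lyse equally slowly through whatever route remains. We would pass the 15% test and call an impaired parasite normal. More replicates or tag blots could not reveal this, whereas the unmodified parent's half-time would show it directly.

We should add the unmodified parent, stage-matched and grown with and without aTc, to all seven trials. We recommend dropping the programme only if the depleted clone's half-time is within 15% of the parent's as well as its own induced control's. An already impaired control is an unproven risk, but we can be confident the present design would miss it.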